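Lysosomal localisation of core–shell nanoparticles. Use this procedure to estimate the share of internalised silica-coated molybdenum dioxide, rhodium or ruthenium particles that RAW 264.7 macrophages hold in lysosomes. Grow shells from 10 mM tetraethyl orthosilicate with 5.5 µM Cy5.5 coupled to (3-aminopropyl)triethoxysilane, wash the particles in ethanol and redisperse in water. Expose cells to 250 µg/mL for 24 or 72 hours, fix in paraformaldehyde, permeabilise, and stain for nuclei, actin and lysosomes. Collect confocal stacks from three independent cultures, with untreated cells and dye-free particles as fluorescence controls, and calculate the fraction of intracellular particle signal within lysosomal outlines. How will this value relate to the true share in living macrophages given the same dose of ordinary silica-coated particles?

What I actually measure is Cy5.5, so I need to follow it from synthesis to image. The silane anchors it covalently within the shell, and ethanol washing removes most unbound dye. Could it harm the cells or redirect the particles? There is only about one dye per 1,800 silicon atoms, much of it buried. At 250 µg/mL of particles, I estimate at most roughly 2 µM dye, nearly all immobilised. To change trafficking it would have to alter the surface or cell health appreciably, which is unlikely at that loading. Any stress from the silica or cores also occurs with ordinary particles at the same dose.

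Next, could the dye part company with the particles? Thin silica shells can dissolve partly in warm, neutral medium, and released dye could enter lysosomes by pinocytosis or wash away on permeabilisation. However, macrophages take up particles far more efficiently than dilute solutes, and silica dissolves much more slowly once in acidic compartments. To distort the fraction substantially, loss would have to hide a large non-lysosomal population. Since these particles enter in vesicles and mostly proceed to lysosomes, I expect a modest effect, greatest at 72 hours. Uniform signal loss cancels in the ratio.

Finally, fixation should retain the particles in the crosslinked cell, even as permeabilisation removes lipids. I need a lysosomal marker that survives this, such as LAMP1 antibody, with outlines filled to include the lumen. Those outlines will include some late endosomes and immediately adjacent particles, a modest blur when most cargo is lysosomal anyway.

I therefore expect the value to be a reasonable estimate of the true share in living macrophages given unlabelled particles, probably a majority at both times. I would report it as the late endosomal and lysosomal fraction, within confocal resolution, with no correction for dye toxicity.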